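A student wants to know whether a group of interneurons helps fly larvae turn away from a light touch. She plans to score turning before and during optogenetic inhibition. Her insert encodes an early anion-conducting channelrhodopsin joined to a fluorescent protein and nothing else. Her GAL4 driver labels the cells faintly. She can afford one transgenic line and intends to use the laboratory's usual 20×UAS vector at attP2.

**1. When is a strong vector a particular risk?**

Membrane-trafficking and ER-export signals bring an opsin to the surface more efficiently. Strong expression can then disturb behaviour before any illumination, so such constructs should start at 5×UAS.

**2. Does that describe her construct?**

It does not. Her insert contains only the opsin and its fluorescent tag, with no added trafficking signals. Her faint driver also favours a strong vector.

**3. What should she order?**

She should order the 20×UAS line as planned and run the usual parental and no-retinal controls.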